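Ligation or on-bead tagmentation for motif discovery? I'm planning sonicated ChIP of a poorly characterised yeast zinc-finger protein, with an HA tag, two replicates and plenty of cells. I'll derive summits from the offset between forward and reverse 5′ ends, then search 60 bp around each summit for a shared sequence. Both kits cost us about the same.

Best answer: Your search window is placed by assuming that read ends face inward toward the protein. An estimate like that degrades whenever a later cut supplies ends on the wrong side of the target.

Tn5 on beads does so, probably because pieces cut away from the crosslink stay attached through washing. It also favours longer fragments, and its sequence preference influences where ends fall. Your summits would be less accurate, so narrow windows could miss the real motif and suggest that the protein has little specificity.

Choose ligation, which gives the better resolution here. Shear short, reverse the crosslinks, purify, and join adapters to the repaired, A-tailed sonication ends with T4 ligase. Estimate the strand separation at strong, isolated peaks, move each strand inward by half that distance, and smooth. Widen the search window if replicate summits disagree by more than it allows.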